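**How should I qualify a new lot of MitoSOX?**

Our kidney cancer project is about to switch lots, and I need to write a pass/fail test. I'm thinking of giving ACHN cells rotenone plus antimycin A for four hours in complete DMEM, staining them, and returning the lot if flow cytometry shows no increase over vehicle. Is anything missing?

Adding the inhibitors to complete DMEM is standard, but it could make you return a good lot. With glucose around, some renal carcinoma lines show hardly any MitoSOX increase after 4–6 hours of treatment. In glucose-free medium the same inhibitors give a big one, and the medium change by itself does little.

Build your test around glucose-free treatment, and confirm it in your ACHN stock, because not every lab sees this. Run vehicle and inhibitors for four hours in matched DMEM with and without glucose. Use 0.5 µM rotenone and 100 µM antimycin A. That's a lot of antimycin, but it's the dose at which the effect is known.

Load 5 µM MitoSOX for 30 minutes, wash with PBS and compare each treated median with its own medium's vehicle. Count only live cells, since starvation kills SLC7A11-high cells this quickly. Use a near-infrared viability stain, as propidium iodide overlaps MitoSOX.

Pass the lot if either medium gives a clear shift. Specify complete DMEM for future lots if it works, and glucose-free DMEM if it alone does.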